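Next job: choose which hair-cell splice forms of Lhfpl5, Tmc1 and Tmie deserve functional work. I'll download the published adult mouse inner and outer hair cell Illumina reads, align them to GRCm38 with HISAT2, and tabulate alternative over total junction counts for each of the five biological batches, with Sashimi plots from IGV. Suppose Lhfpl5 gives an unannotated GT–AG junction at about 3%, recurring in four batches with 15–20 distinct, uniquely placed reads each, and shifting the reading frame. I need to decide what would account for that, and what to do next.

I'll trace these reads from the cell to the table. The RNA is spliced, partly degraded, reverse transcribed, amplified, sequenced and aligned, and I want to know which step could make this junction.

The aligner could invent it by misplacing short overhangs or reads from a related sequence. But it would have to do so for roughly 60 to 80 distinct, uniquely placed reads across four batches. A systematic error can recur, so I'd glance at the anchors, but varied start positions with long, clean matches on both sides would leave little room for one. Reverse transcriptase could also jump between short repeats and create a real cDNA deletion, though landing precisely on GT–AG boundaries makes that much less likely than splicing. Absence from the fifth batch could reflect lower coverage or limited input.

Then there is the RNA I never see. If the frameshift puts a stop more than about 50 nucleotides upstream of the last exon junction, nonsense-mediated decay probably removes some of these transcripts. The 3% would then understate how often the splice occurs, but it would give me no more reason to expect a useful protein. Amplification and coverage bias also make that percentage approximate.

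My reading is that this is a real, minor Lhfpl5 splice product, most likely from occasional use of a weak splice site, and probably unproductive. Recurrence supports its existence without showing a function. I'd map the new stop codon, check which transmembrane segments survive and whether the splice site is conserved, then confirm the junction by RT-PCR and sequencing from independent hair-cell or cochlear RNA. Unless it proves conserved or strongly regulated by cell type or age, I'd rank it below abundant, frame-preserving forms for functional work.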